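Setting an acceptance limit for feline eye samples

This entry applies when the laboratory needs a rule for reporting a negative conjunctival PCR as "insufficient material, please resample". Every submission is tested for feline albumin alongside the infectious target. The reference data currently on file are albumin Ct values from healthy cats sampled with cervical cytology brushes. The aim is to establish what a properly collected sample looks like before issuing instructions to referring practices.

Settle the collection device before setting the limit. Although a cervical brush looks as though it should collect more, a small flocked swab yields about five times as much host DNA from healthy feline conjunctiva. A limit derived from brushes could make avoidably poor recovery your standard.

1. Adopt a small flocked swab provisionally. Recovery requires mucosal contact, detachment, retention and release, and stiffness chiefly assists detachment.
2. Plan a local check, because the evidence extends to only one model of each device and one extraction method. For 80% power, recruit about 8 × (SD/difference)² + 2 cats, using the SD of paired differences. An assumed SD of 1.5 and a one-cycle difference require 20.
3. Exclude cats with ocular inflammation, which adds host DNA, and those positive for the infection. Recruit extras to cover these losses.
4. Swab one eye and brush the other, assigning sides randomly, so that each cat is its own control.
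5. Store and extract both as you would real submissions, since release from the head is part of performance. One option is dry storage at −20 °C, followed by buccal kit extraction into 50 µL.
6. Measure albumin in duplicate with a standard curve. This single-copy gene serves as a proxy for cell yield. Confirm that tenfold dilution adds about 3.3 cycles for both devices, since inhibition can mimic poor collection.
7. Calculate mean brush Ct minus mean swab Ct for each cat, check normality and apply a paired t-test. Overlapping raw ranges can conceal a consistent difference.
8. Convert the mean difference to a swab-to-brush ratio with (1 + E)^(mean ΔCt), where E is 1 for perfect doubling. Issue the better device and build the reference range from that device alone.
9. Mark the resulting limit as provisional. Inflamed eyes may behave differently, and only infected animals can show how host yield relates to diagnostic sensitivity.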